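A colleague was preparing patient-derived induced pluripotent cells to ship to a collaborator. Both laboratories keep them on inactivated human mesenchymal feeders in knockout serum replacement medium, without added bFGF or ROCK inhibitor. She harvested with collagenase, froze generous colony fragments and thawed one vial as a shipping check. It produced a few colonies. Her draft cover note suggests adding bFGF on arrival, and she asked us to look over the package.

Change both the harvest and the note. Protecting fragments is sensible in other systems, but on these feeders Accutase single cells can give more colonies per vial without ROCK inhibitor. Digest at 37°C until the colonies disperse, dilute, strain, spin and freeze one well per vial in the usual DMSO medium. Tell the recipient to use fresh mesenchymal feeders and omit bFGF throughout, since it reduces single-cell recovery here. Support for this is limited, so compare colonies per harvested well from both preparations before shipping, and confirm karyotype and pluripotency markers.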